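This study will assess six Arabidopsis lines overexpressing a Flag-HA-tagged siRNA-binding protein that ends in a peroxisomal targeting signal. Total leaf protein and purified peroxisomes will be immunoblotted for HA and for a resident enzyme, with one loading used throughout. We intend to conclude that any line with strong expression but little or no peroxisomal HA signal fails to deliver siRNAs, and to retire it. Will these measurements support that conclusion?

They will not. Fusions of this kind can be abundant in total extract and barely detectable in peroxisomes while still delivering small RNA. An antibody against the protein itself can give an equally unconvincing band. The analysis will therefore be amended as follows.

**Comparison.** Each candidate will be processed alongside a line expressing the same fusion without the signal. Each preparation will start from 20 g of unfrozen rosettes, collected after 16–20 hours of darkness. Pairs must contain similar amounts of hydroxypyruvate reductase.

**Primary outcome.** Both peroxisomal fractions will be probed for a known siRNA cargo, whose presence in total RNA from both lines must first be confirmed.

**Secondary outcome.** The fusion will be blotted at a higher protein load than the marker, chosen from a loading series. A visible band will not be required.

**Classification.** A clear, signal-dependent band will count as evidence of targeting. Lines with neither detectable fusion nor cargo will be recorded as having unproven import. Lines whose cargo reaches the fraction only with the signal will be retained, however faint their band.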